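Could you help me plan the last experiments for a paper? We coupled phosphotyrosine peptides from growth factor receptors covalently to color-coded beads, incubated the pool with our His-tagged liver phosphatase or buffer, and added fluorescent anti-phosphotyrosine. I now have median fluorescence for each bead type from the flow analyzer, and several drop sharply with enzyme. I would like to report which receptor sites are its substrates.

Your analyzer measures antibody on beads. If phosphatase stays attached to a peptide and obstructs the antibody, fluorescence drops with the phosphate still in place. A contaminant acting on the peptides could also lower it, and counting more beads resolves neither problem. Here is what I would do.

1. Add wells containing a catalytically dead version at the same concentration as your enzyme. For every brightly staining bead type, take 1 − (treated median/buffer median). Be prepared for the dead protein to hit as many peptides or more. Follow up those hit by both, because a cysteine substitution can turn the enzyme into a substrate trap.

2. Set up separate reactions containing 100 µM orthovanadate or 600 µM soluble phosphopeptide. Fluorescence should stay high. Either additive may also keep enzyme off the beads, so this cannot settle the question.

3. Stain a treated aliquot with an antibody to your enzyme or its tag. Signal on the affected bead types reveals retained protein.

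4. Before adding anti-phosphotyrosine, put enzyme and buffer beads through 6 M urea and then 3 M urea, for 20 minutes each, and wash with water. Check on spare beads that the color codes and staining tolerate this. A rebound points to masking, while a drop that survives supports chemical change.

5. Give the highest priority to detecting product without beads. Order your strongest hits, one non-hit picked at random and an established substrate as free peptides. Stop reactions at several times with 1% trifluoroacetic acid, then quantify starting material and product by HPLC. True hits should convert while the non-hit stays unchanged.

6. For confirmed peptides, fit initial velocities to v = kcat[E][S]/(KM + [S]) at concentrations bracketing KM, and compare kcat/KM with related phosphatases. Your panel's winner may still be a weak substrate. If so, try non-protein compounds handled by structurally similar enzymes.

For now, describe these sites in the manuscript as candidate substrates with reduced antibody binding.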